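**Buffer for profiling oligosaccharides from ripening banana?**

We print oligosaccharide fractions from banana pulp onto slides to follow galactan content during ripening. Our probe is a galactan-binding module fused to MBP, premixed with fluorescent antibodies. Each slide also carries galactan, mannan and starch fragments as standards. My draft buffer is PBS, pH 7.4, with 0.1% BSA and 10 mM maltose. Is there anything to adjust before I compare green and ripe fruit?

**Best answer:** Swap the maltose for maltotriose. Green bananas are rich in starch, and any maltodextrins in your fractions can capture the probe through its maltose-binding protein (MBP) tag. You could end up plotting starch breakdown as a change in galactan.

Maltose clears most tag binding but may leave the signal on tighter ligands, namely maltotriose and longer chains. MBP's Kd is about 1 µM for maltose and 0.16 µM for maltotriose, so the swap buys roughly six times the competition.

Give the probe 15 minutes in buffer with 10 mM maltotriose, then apply that mixture. Wash twice with 0.01% Tween-20 and once without detergent, always including 1 mM maltotriose.

These amounts haven't been optimized, particularly for washing, so test MBP alone at matching molarity with the same antibodies, which must recognize ligand-bound MBP. The starch standards should glow without competitor and go dark with it. If they stay lit, lower the protein or raise the wash maltotriose. Score only fractions that are positive across replicates and blank in the blocked control.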